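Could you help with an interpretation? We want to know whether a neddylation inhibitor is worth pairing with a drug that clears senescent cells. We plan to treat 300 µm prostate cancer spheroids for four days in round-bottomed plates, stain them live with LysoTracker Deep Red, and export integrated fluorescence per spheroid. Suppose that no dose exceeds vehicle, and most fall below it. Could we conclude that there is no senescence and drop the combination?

Your groups will differ in a second quantity that enters the number you export. When that happens, the ranking can follow the second quantity, whatever the number is called. Microscopists meet this when measuring height with a hovering pipette: its gap depends on surface charge, so a weakly charged film on a strongly charged support reads too thick.

Your extra contributor is viable mass. Vehicle spheroids keep growing and have more tissue to stain, so they will outshine arrested ones. You could abandon a useful combination on a result expected with or without senescence.

In these spheroids, total Deep Red reports viability. The dye gathers in the living outer layers, and its total falls with dose much as ATP does. Arrest lifts mean intensity too little to produce a peak, even with an inhibitor capable of inducing senescence. You could therefore conclude only that treatment leaves less viable tissue.

To learn more, include a caspase-3/7 probe, record mean intensity, area and roundness, and finish with ATP in the same wells. Small, intact spheroids with undiminished mean intensity and little caspase signal suggest arrest, whereas dimming with caspase activation suggests killing. Test the apparently arrested ones with independent senescence markers before deciding on the combination.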